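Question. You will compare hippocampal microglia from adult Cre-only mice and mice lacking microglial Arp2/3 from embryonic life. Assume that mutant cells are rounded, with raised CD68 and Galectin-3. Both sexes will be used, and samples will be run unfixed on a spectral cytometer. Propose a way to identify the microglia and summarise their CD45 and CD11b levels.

Model answer. The proteins being measured are also those normally used to decide which cells get measured. This is hazardous because impaired cells may lose their distinguishing signals and be excluded before analysis begins. Receptor-binding probes, for instance, can undercount tumour T cells after vaccination against a self antigen, probably because those cells have too few or too weak receptors to retain the probe.

A CD11b-bright gate would act as that probe does. By admitting only cells that retain CD11b, it would make expression look nearly normal and the population look depleted.

The actual pattern has to be known from observation, and its cause remains unexplained. Despite reactive histology, these microglia can remain CD45-low and form two populations, one CD11b-high and one markedly CD11b-low. No CD45 rise should be assumed, although a small one is possible.

Select live, single CD45-positive cells negative for CD3, CD19, Ly6C and Ly6G. Do not require P2RY12 or TMEM119, which can also fall. Establish CD11b background with a fluorescence-minus-one control and, if there is a split, draw two gates within the CD45-low band. Since one median would hide it, report low/(low + high) and both markers' intensities in each gate for every mouse.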